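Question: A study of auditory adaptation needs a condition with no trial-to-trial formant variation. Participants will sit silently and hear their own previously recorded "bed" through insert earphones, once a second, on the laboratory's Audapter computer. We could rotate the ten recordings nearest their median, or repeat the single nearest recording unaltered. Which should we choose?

Model answer: The design treats one condition as a perfect zero. That is risky whenever zero is reached by suppressing something, because suppression can leave enough to drive a response. Live formant clamping is an example. On limited evidence, Audapter at gain 0 leaves about half the measured deviation, probably because it must estimate and filter each new utterance. Such a clamp counts as partial until the output audio shows otherwise.

That problem requires varying input and a process that tries to cancel the variation. Repeating one file involves neither, and silent listeners add no speech of their own. Ten recordings would sound more natural, but would differ slightly, whereas one recording has the same formants on every presentation. Choose the single recording, play it at a fixed level, and treat its trial-to-trial variation as zero without further calibration.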